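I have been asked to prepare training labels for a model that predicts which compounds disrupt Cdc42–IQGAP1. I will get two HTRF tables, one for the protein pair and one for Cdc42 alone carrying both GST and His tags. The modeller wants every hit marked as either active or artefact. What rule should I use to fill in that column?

I cannot label everything active in both tables an artefact. Some real disruptors of the native complex lower dual-tagged Cdc42 too, so I could train the model to reject useful compounds. I need dose responses for His-GST and dual-tagged Cdc42, each at 100 nM with identical antibodies and buffer. Lowering His-GST at similar doses earns the artefact label. Hits sparing it remain candidates, and those lowering only the Cdc42 control need a selective binding test. I will request those plates and hold the ambiguous rows out of training meanwhile.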